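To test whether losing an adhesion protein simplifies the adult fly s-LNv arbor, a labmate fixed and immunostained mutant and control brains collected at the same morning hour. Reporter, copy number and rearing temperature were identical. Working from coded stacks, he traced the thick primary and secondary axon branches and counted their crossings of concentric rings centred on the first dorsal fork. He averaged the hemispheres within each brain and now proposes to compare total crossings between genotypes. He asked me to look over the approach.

The approach is sound. Fixed preparations become misleading for these cells when the measurement includes the thin filopodia on their boutons. Those are plentiful in life and are lost on fixation despite good overall preservation, so they have to be counted in freshly dissected, unfixed tissue.

His tracings contain only thick primary and secondary branches. Missing filopodia would not change those ring crossings, and fixation is suitable for complexity at this scale. It also makes it easy to sample enough animals at one circadian time. He has already matched the reporter and temperature, which matters because membrane-targeted labels and temperature may each affect terminal remodelling.

He should go ahead, keeping the ring spacing identical throughout and using each brain's average total as one observation. A plot of individual brains, with the genotype difference and its confidence interval, will answer the question. Plotting crossings against radius will show where any difference lies. Fewer crossings in the mutant can be read in the ordinary way, as a smaller or less branched main arbor.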